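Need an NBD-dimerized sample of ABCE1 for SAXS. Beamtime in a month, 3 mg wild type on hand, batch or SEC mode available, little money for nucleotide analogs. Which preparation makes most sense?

I would use your wild type with Mg-AMP-PNP in batch mode, which needs only a few milligrams of analog. The catch is that free ABCE1 may close only partly, since full closure is favored by ribosome binding, so test it before the trip.

1. Polish the protein by SEC in degassed 20 mM HEPES pH 7.5, 150 to 200 mM KCl, 5 mM MgCl2, 2% glycerol and 2 mM DTT. Limit air exposure and follow absorbance near 410 nm, because the iron-sulfur clusters oxidize readily.
2. Spend about 0.5 mg on a pilot with 2 mM AMP-PNP, checking aggregation by DLS and survival after freezing. A thermal shift supports binding but does not prove closure, so get an early mail-in or laboratory SAXS measurement if possible.
3. Prepare roughly 1, 2 and 4 mg/mL samples, at about 30 µL each. Apo, ADP and AMP-PNP series together will use under 1 mg.
4. Add nucleotide identically to the protein and its matched buffer blank, since small mismatches spoil subtraction. Incubate for 15 to 30 minutes at room temperature, warmer for a thermophilic protein, and spin before loading.
5. Collect short frames under flow and discard any showing radiation damage. Compare whole curves and P(r) with open and closed models, fitting mixtures if needed. Expect only a modest drop in Rg and essentially unchanged mass, since both NBDs belong to one chain.

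The best alternative is the double catalytic glutamate mutant with ordinary Mg-ATP. It is more likely to give a predominantly closed population, so start making it now if expression and purification are routine. It also makes SEC-SAXS affordable, with 0.5 to 1 mM ATP in the running buffer, and that is the better mode if aggregation appears.

I would avoid wild type with ATP, which turns over, and vanadate, which is an uncertain trap here. Loading an AMP-PNP sample onto a nucleotide-free column also risks reopening during the run.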